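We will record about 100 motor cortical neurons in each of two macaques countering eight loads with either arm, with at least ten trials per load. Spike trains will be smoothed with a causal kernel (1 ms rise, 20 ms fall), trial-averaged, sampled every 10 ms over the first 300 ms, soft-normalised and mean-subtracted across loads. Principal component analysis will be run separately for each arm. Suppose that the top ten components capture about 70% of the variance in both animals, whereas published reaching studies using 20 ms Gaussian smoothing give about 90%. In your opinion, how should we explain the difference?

Suppose we wrongly conclude that load responses have more dimensions than reaching. Agreement between monkeys would not warn us, because both datasets share the same processing.

Working backwards, PCA counts leftover spiking noise as variance. Our kernel's sharp rise passes fast fluctuations that a Gaussian removes. Taking its 20 ms as a standard deviation, the Gaussian averages over roughly 70 ms, against roughly 40 ms for ours, so we retain about 1.7 times the noise variance. That noise spreads over many components.

Is it enough? At 20 spikes/s and ten trials, our averages have roughly 7 spikes/s of noise, comparable to many neurons' load modulation. Mean subtraction removes shared signal while leaving most noise, and soft normalisation gives weak neurons more weight. Noise could readily supply much of our missing 30%, although smoothing alone may not close the gap if the reaching studies also averaged more trials.

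We should therefore attribute the difference mainly to smoothing and sampling noise for now. We should rerun with the 20 ms Gaussian, expecting a clear rise towards 90%, match trial and neuron counts where possible, and estimate reproducible variance from split halves. Only a gap surviving those steps would suggest a biological difference.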